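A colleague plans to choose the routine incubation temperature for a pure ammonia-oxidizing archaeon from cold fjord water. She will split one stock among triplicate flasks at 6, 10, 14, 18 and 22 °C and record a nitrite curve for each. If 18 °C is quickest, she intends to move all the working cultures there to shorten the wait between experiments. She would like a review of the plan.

Moving everything after one batch could put the cultures somewhere too warm for continued growth. A cold-adapted soil archaeon can make nitrite fastest at a temperature where it then slows with each transfer. Whether marine isolates do this is unsettled, so 18 °C would be provisional.

She should subculture the 18 and 22 °C flasks at their respective temperatures, starting with 20% v/v transfers at 600–700 μM nitrite and three passages overall. Continually falling rates mean trying cooler. The working cultures should then move to the fastest temperature that maintains its rate.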